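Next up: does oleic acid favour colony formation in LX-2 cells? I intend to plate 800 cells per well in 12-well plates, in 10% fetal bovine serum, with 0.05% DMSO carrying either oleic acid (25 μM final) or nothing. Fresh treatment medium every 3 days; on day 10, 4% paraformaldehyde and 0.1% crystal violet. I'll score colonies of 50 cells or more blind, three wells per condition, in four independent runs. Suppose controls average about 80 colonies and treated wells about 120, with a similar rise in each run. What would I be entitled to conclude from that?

I make that a rise in colony-forming efficiency from 10% to 15%. If it later proved misleading despite four consistent runs, what could the controls have missed?

My first thought is the delivery, since solvent or an albumin carrier can affect growth. But both arms get 0.05% DMSO and the same serum, and no extra albumin is added. Ten percent serum supplies roughly 30 to 40 μM albumin, enough to bind most of the 25 μM oleic acid. For the vehicle to explain a 50% rise it would have to differ between the arms, and it doesn't.

Next I wonder about the scoring. LX-2 cells are motile and can form loose colonies, so a treatment that scattered them might make one clone look like two, even to a blinded scorer. That would need to add about 40 colonies per well. With around a hundred colonies in roughly 4 square centimetres some will touch, but merging would tend to shrink the difference. I have no particular reason to expect splitting on that scale, and it should be visible in the stained wells.

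Finally, I consider the 50-cell threshold. Reaching it takes about six doublings, so slightly faster growth could carry many borderline clones over the line without any more cells surviving plating. That is quite plausible, but it would still be a real increase in colony formation, and only limits what I can say about the cause.

I would conclude that adding 25 μM oleic acid reproducibly increases LX-2 colony formation about 1.5-fold over vehicle in 10% serum over ten days. The plan supports that as it stands. It doesn't distinguish better attachment or survival from faster proliferation, and it doesn't by itself show stellate cell activation or fibrogenesis.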